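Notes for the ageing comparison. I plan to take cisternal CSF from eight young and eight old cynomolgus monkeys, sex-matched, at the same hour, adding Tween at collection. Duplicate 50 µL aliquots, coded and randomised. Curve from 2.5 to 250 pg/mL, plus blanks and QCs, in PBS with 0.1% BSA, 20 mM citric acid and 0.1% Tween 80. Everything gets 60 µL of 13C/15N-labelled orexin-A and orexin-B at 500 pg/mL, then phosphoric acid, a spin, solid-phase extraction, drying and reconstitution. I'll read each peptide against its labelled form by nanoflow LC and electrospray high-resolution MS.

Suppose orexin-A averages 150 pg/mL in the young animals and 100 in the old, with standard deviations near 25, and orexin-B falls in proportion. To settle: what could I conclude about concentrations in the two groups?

Let's ride along with an orexin molecule as it leaves the cistern. It is very dilute, with little protein for company, and within seconds it meets a wall it could stick to. Any loss now goes uncorrected, because its labelled twin hasn't arrived. But we supply Tween at collection, which keeps it largely dissolved through waiting and aliquoting. The brief trip through the needle is the same at both ages.

Next it waits in CSF, which loses carbon dioxide and turns alkaline, while our standards sit in citric acid. Could it be clipped or oxidised? Orexin-A has blocked ends and two disulfides, so it is fairly robust. Linear, methionine-containing orexin-B is more vulnerable, so we should chill and freeze promptly. Still, to invent our result, old samples would have to retain only two-thirds as much of both peptides as young ones. That is unlikely with matched handling.

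Then the twin arrives, 30 pg against 5 to 7.5 pg of native orexin-A, a comfortable ratio. Acid loosens protein binding, and the pair share extraction, drying and electrospray. Losses and ion suppression cancel, so our buffer curve should serve for CSF.

We can therefore conclude that cisternal orexin-A really is about a third lower in the old animals at that hour. The difference is 50 pg/mL with a standard error of 12.5, giving a 95% interval of roughly 23 to 77. Orexin-B is lower too, provided it stays above our quantification limit. These concentrations alone don't distinguish fewer neurons from altered release or clearance.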